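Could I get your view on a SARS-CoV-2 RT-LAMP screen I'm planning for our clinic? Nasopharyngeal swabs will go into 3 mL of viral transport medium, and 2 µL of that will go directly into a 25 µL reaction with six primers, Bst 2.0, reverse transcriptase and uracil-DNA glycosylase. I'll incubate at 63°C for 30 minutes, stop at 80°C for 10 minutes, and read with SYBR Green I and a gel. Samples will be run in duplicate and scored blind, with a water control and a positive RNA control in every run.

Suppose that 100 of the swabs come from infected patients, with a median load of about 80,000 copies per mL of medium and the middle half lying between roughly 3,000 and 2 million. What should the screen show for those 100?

The starting point is how much RNA reaches each tube. A 2 µL aliquot is 0.002 mL, so the median patient contributes about 160 copies, the lower quartile about 6 and the upper quartile about 4,000. These figures are ceilings, since they assume that every copy is available for amplification.

The main risk is that this input falls below the working detection limit. A good RT-LAMP assay typically needs tens to around a hundred copies of purified RNA for reliable detection. Here there is no extraction to concentrate the RNA and no dedicated lysis or RNase inactivation. Incubation at 63°C releases some RNA, but nucleases and inhibitors remain, so a rough practical limit is 100 to 1,000 copies per reaction, or 50,000 to 500,000 per mL. Detecting even three quarters of patients would require success at about 6 copies, which is implausible in crude medium.

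Treating the loads as approximately log-normal, that range of limits gives roughly 35 to 55 positives. Even an optimistic limit of 20 copies gives only about two thirds. The positive RNA control will not expose the shortfall because it bypasses both release from virions and the specimen matrix. A gel cannot recover a reaction that never started, and duplicates rescue only some borderline samples.

The screen should therefore detect roughly half of the 100 infected patients, plausibly 35 to 60, and miss the rest despite correct controls. Nearly all of the top quarter should be positive, nearly all of the bottom quarter negative, and discordant duplicates should cluster around the median. A negative result cannot exclude infection. Better sensitivity requires extracting and concentrating RNA from a larger volume, with validated heat and RNase inactivation offering a smaller gain. Before clinical use, the limit should be measured with inactivated virus in negative swab medium, and negatives that matter clinically should go to RT-qPCR.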